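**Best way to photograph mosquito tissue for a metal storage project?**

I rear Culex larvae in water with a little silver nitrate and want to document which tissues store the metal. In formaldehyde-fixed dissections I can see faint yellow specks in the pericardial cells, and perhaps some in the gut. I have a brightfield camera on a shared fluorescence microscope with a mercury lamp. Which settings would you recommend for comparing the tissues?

**Best answer:** Try browning the specks with UV first, because yellow silver deposits are easy to miss at any camera setting. In fixed fruit fly nephrocytes, roughly 10 seconds of mercury light through a DAPI cube darkens them permanently. That may not carry over to mosquitoes, so check a spare dissection at cumulative times of 5, 10, 20 and 40 seconds, alongside silver-free tissue. If only silver-exposed tissue browns, use the time at which darkening levels off. Focus in brightfield, give every field that identical dose, including blank ones, and then photograph.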